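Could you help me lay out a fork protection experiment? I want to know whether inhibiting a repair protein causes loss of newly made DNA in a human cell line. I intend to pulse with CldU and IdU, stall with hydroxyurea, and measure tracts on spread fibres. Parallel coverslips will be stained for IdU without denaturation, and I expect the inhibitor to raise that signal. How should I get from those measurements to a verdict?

Start with your planned spreads. If the inhibitor shortens tracts and the MRE11 inhibitor mirin restores them, you have detected degradation and need no further assay.

If staining rises but tracts stay long, don't call the forks protected yet. RAD52-inhibited MRC5SV40 fibroblasts give that pattern in hydroxyurea, yet show MRE11-dependent shortening with a protocol using S1, a nuclease that cuts single-stranded DNA. Check whether your system does the same.

1. Label and stall control and inhibited cultures, with and without 50 µM mirin. Harvest before double-strand breaks build up. That means within four hours in those fibroblasts, so establish the window for your line.
2. Give every condition three parallel preparations: direct spreading, a buffer-only mock digest and an S1 digest. This comparison matters most, because the protocol changes handling as well as adding an enzyme.
3. Permeabilise the mock and S1 samples for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
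4. Rinse in PBS and then S1 buffer, which is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6.
5. Incubate for 30 minutes at 37°C with 20 U/mL S1, or buffer alone for the mock.
6. Rinse in S1 buffer and then PBS with 0.1% BSA. Scrape, pellet and spread. Follow all of this as written before adjusting anything.

Compare inhibited cells with controls within each preparation. A difference that shows in the mock but not in direct spreads points to handling. A difference found only after S1 means that the tracts contain single-stranded DNA that direct spreading misses. If mirin removes that difference in the S1 samples, report support for MRE11-dependent processing and do not score the forks as protected.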